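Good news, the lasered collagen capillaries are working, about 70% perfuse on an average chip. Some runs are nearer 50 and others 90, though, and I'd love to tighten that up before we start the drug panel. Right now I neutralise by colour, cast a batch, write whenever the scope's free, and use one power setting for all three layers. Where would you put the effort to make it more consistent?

I'd start with neutralisation, since colour is a rough guide and small pH differences change the fibre structure. Titrate each collagen lot to pH 7.3–7.4 with a microelectrode, then use those fixed volumes, mixing on ice for a set time.

Next, fix the gel's age at writing by booking the scope first and casting about 24 hours ahead, keeping the gels hydrated. Channels in freshly set collagen can close as the bubbles collapse, so start here if your worst runs were written soon after casting.

Then score your existing results by layer. If the deepest fails most, run a power ladder at each depth and save three settings. Do this first if that layer accounts for most failures.

Log pH, gel age and power at the objective over three batches to check that the spread narrows. For the panel, bead-test before dosing, set a pass mark beforehand, and spread treatments and vehicle controls across batches.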